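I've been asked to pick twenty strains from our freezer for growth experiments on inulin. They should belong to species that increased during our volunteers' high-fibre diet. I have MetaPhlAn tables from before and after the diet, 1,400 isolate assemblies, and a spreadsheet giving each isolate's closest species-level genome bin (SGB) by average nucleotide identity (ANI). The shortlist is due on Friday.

My ranking depends on each strain pointing to the right row. MetaPhlAn's markers can put a whole ANI bin under another SGB despite matching databases, so I could overlook our best responder.

I'll simulate reads separately for several randomly chosen isolates per bin, including confident matches, and use the diet samples' software version, database and settings to profile them. A unanimous alternative replaces that bin's label. A split means profiling and judging every member. Isolates below the ANI cutoff go through too, becoming candidates if MetaPhlAn names them. Only then will I rank strains.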